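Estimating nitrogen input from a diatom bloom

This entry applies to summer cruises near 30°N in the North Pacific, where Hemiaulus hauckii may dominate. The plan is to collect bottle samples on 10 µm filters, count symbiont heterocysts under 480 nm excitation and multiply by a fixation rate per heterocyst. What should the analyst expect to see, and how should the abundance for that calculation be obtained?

Counting orange trichomes can put the nitrogen input near zero when almost every host is occupied. Informal observations of these blooms show that the symbiont can fluoresce red and be invisible on filters, so be prepared for empty-looking Hemiaulus.

1. Tow a 35 µm net vertically through the upper 50 m and work at sea, because live material cannot be recovered later.
2. Score 30–50 cells from several chains each way: on filters, intact on glass and gently crushed on glass. This tests the filter count, which orange symbionts in other hosts cannot do.
3. Tease crushed contents apart, because most intact cells conceal the red form. Under transmitted light and red-passing epifluorescence, count heterocysts on trichomes of any colour.
4. Settle 50 ml of formalin-preserved bottle water and count hosts on an inverted microscope, because tows give no concentrations.
5. If prevalence and heterocysts per host are similar across depths, try hosts per litre × prevalence × mean heterocysts per positive host, using local ratios.

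If crushing reveals nothing extra, use the filter counts. Otherwise, use this estimate, stating that it assumes netted cells represent the bottles.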